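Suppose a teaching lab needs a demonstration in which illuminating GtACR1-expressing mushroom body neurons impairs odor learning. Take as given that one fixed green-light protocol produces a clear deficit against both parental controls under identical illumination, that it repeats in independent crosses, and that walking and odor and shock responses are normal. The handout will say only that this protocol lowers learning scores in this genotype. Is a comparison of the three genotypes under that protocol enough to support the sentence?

Keep the single protocol and make the ordinary comparison with both controls. The reason follows from what the scores contain.

At light dose d, a control's mean score reflects its baseline learning plus any effect of illumination. The experimental mean includes those contributions and the effect of engaging the opsin. With matched backgrounds, that effect is estimated by

D(d) = experimental mean at d − control mean at d.

One dose gives one point on D. Trouble arises when a conclusion reaches beyond that point, as when a null is taken to mean that a neuron is dispensable, or a preference is taken as its fixed valence. In some mushroom body output neurons, learning effects are detected at only some doses, and activation preference reverses with intensity. Those broader conclusions therefore need a series.

Here the sentence asserts only that D is negative at the dose used, and the deficit there is clear and repeatable. No value of D elsewhere could contradict it. State the irradiance at the flies, pulse pattern and duration, give both control comparisons with their uncertainty, and run the demonstration as planned.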